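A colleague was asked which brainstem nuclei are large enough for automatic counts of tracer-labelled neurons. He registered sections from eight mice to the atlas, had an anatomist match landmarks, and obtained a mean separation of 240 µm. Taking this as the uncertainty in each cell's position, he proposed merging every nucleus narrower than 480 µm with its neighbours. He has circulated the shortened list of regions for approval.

Hold off on merging. Cells reach the atlas through the registration alone, whereas the 240 µm also contains the anatomist's error in finding landmarks. Her share can dominate, so the list may sacrifice nuclei that are mapped well. A second marking session would miss any consistent misplacement.

He should generate sections from the atlas at his own angle and spacing, add shifts, rotations, contrast changes and warps taken from his registrations, and keep the true mapping G. The unchanged pipeline, plane search included, supplies the estimate T. The anatomist marks the unregistered stack blind, selecting her own sections.

With a as the atlas landmark, s its true stack position and h her mark, he should report |G(h) − a| for her, |T(s) − G(s)| for the pipeline and |T(h) − a| for the two together.

The pipeline's error is what displaces cells, but its simulated value is optimistic. Nuclei too small even by that figure should be pooled. If her error is near 240 µm, the landmarks probably cannot settle the intermediate cases, so he should inspect their overlays and flag those counts as uncertain. Subtracting her error from 240 µm would not give a trustworthy margin.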